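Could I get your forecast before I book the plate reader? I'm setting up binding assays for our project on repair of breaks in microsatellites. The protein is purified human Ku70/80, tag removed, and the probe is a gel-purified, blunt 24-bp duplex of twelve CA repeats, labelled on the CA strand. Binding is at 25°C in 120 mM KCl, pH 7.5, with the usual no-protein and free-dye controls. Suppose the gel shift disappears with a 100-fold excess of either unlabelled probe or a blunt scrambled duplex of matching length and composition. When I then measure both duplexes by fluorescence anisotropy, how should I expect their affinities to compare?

Your competition result shows that both duplexes bind Ku, but a hundredfold excess could hide a sizeable preference, so the forecast has to rest mainly on how the protein holds DNA. Ku threads onto an end and grips the sugar-phosphate backbone over roughly fourteen base pairs, with little opportunity to read the bases. Your two molecules offer it the same length and the same number of ends.

The repeat could matter if it changed what is actually in the well. CA and TG strands can anneal out of register, leaving overhangs that join into longer species. Gel purification should have removed those larger products, and the fully paired register is the most stable one. At 25°C in 120 mM KCl, the duplex is far below its melting temperature, and a small fraction slipped by one repeat would still present ends that Ku accepts.

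Unusual structures seem no more threatening. Alternating CA/TG can form Z-DNA, but that generally needs negative supercoiling or far more extreme ionic conditions. Potassium will not readily fold the TG strand into a quadruplex because it has no runs of guanine. Nor does your lost shift look like the label merely swapping onto another strand or becoming single-stranded, since the scrambled duplex cannot pair with it and competes anyway.

The measurement itself deserves more attention. Ku binds ends at around nanomolar concentrations or below, so too much probe would make both curves report the amount of DNA and agree regardless of affinity. Neighbouring bases can also alter dye brightness and mobility, so different anisotropy plateaus would not by themselves indicate different binding strengths.

I expect essentially the same affinity for both, within about twofold, with no meaningful preference for the CA repeat, and I am quite confident of that. Book the reader, keep the probe concentration as low as the signal allows, and fit with the quadratic binding equation, treating any Kd well below that concentration as an upper limit.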